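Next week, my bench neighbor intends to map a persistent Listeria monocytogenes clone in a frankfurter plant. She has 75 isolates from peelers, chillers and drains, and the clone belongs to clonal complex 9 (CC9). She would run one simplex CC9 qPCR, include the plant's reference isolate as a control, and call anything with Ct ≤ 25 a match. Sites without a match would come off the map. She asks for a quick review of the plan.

The usual approach of keeping positives and discarding negatives can remove true members of the clone. Near-identical CC9 isolates can differ in whether they carry the assay's target, lmo1118, and those without it test negative. In an affected meat-plant clone, that can be roughly a tenth to a third of the isolates. A working reference does not tell her whether her clone is affected.

Her cutoff also admits errors in the opposite direction, since simplex signals from other complexes can pass Ct ≤ 25. I recommend this revision.

1. Run each isolate in duplicate 10 μL simplex reactions, using 1 μL of DNA at 5–15 ng/μL, 5 μL of 2x master mix, and each primer and probe at 0.3 μM. Program 2 min at 95°C, followed by 40 cycles of 3 s at 95°C and 30 s at 60°C.
2. Count only clear positives, with Ct < 18 as the starting local threshold. This largely prevents assignments to the wrong complex.
3. Begin with CC9. Move every negative or intermediate isolate on to assays for the other complexes known in the plant, which reduces the sequencing bill.
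4. Use prs/plcA qPCR to check the species of whatever remains.
5. Sequence the L. monocytogenes that still have no assignment. Multilocus sequence typing (MLST) gives the complex from seven housekeeping genes, independently of lmo1118, and whole-genome MLST shows relatedness to the resident clone.
6. Search any newly recovered CC9 genome for lmo1118 with BLAST. An absent gene explains a negative result, whereas an intact target points to a failed reaction.

The most important change is her rule for exclusion. She should leave each peeler, chiller and drain on the candidate map until its isolates have been positively identified as something else.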